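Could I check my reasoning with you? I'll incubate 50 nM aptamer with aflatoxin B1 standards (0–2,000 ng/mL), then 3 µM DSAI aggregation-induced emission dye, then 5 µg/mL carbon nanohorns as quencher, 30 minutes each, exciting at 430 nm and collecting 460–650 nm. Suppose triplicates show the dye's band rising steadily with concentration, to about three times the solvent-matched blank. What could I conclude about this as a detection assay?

Let's first ask whether we could be seeing aflatoxin's own light. Our top standard is about 6.4 µM, twice the dye concentration, so it is worth considering. But aflatoxin B1 absorbs near 360 nm and emits around 430 nm. Exciting at 430 nm, we barely excite it, and the band that grows is the dye's. Toxin fluorescence would have to supply twice the entire blank signal, which is very unlikely at these settings.

Could the toxin raise the dye's emission by another route? Binding might refold the aptamer and make bound DSAI brighter, but we would still be detecting aflatoxin through its aptamer. At the top of the range, 2 µg/mL toxin might also compete for the surface of 5 µg/mL nanohorns. That could contribute, although a small neutral molecule is unlikely to displace much DNA held through many contacts. Either route would alter our explanation while leaving the concentration response real, and the matched blank already accounts for solvent.

So we could conclude that we have a working turn-on response to aflatoxin B1 in standards, reaching about threefold and suitable for building a calibration curve. Detection limit would come from the low-end slope and blank scatter, while selectivity and performance in food extracts need their own measurements. If we also want to claim that aptamer binding protects the dye from quenching, we should repeat the titration without nanohorns and with a scrambled sequence.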